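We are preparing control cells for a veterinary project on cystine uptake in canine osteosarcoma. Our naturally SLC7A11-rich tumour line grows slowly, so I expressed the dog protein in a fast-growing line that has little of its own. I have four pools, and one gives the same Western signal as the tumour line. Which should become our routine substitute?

Choose by measured transport, and expect the right pool to have a darker band than the tumour line. Added SLC7A11 tends to move less cystine per unit of protein, probably because it competes for SLC3A2 to reach the surface.

Measure linear-range labelled cystine uptake in all four pools, their parent and the tumour line together, unstressed and with erastin controls. Keep the pool whose background-corrected counts per cell match the tumour line's. Evidence for this gap is limited, and the assay will show whether it applies to your dog cells.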